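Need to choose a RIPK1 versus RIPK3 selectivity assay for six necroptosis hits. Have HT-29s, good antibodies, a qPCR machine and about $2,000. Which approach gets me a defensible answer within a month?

I'd outsource biochemical assays for both kinases and run phospho-westerns in your HT-29s while you wait. The enzyme data establish selectivity, and the blots show whether it holds in cells.

1. Request quotes now for all six compounds at 0.1 and 1 µM in duplicate, with ATP near each enzyme's Km. Add 10 µM for weak hits. Aim to spend about $1,200, including IC50s on the best one or two if affordable.

2. Pretreat cells for an hour at roughly one and ten times each rescue EC50. Add 20 ng/ml TNF, 100 nM Smac mimetic and 20 µM zVAD, then harvest at three to four hours. Use 10 µM Nec-1s and 3 to 10 µM GSK′872 as references.

3. Blot for pRIPK1 S166, pRIPK3 S227, pMLKL S358 and their totals in three independent experiments. RIPK1 inhibitors suppress all three signals, whereas RIPK3 inhibitors spare pRIPK1. Dual inhibitors look like RIPK1 inhibitors, which is why you need the enzyme data.

If quotes are too high or slow, price both purified kinase domains for SYPRO Orange melts in your qPCR machine (6 to 12 µg per well), trusting negatives only if the reference shifts. CETSA, heating for three minutes across 40 to 61 °C, is cheap evidence of RIPK1 engagement. Don't rely on it for RIPK3, where even GSK′872 binds without a detectable shift, so an absent shift cannot exclude binding.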